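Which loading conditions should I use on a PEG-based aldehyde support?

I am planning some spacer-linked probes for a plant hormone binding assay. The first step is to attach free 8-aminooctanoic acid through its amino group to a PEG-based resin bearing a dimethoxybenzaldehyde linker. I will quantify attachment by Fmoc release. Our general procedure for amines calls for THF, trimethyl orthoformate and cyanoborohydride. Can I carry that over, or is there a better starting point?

Best answer: Your amino acid dissolves poorly in THF, so move to acetic acid/methanol, and reconsider the drying agent when you do. On indole aldehyde resin at 150 mg scale, C4–C16 ω-amino acids load about threefold better in that solvent with molecular sieves than with orthoformate, although acid can attack sieves. That advantage has not been established on your support, so compare the two before committing your stock.

1. Weigh four equal portions of resin. The indole recipe uses 0.122 mmol of aldehyde per portion, which is a reasonable starting point for yours. Suspend each in 5 mL of anhydrous methanol.
2. Give two portions 5 g of 3 Å sieves each, and give the other two your normal charge of orthoformate. Keep everything else identical.
3. To each, add 2.43 mmol of amino acid, fully dissolved in 7.5 mL of glacial acetic acid. Shake the tubes on their sides at 37 °C for 18 hours.
4. Pour the suspensions into fresh tubes, leaving the sieves behind. Reuse each tube's own supernatant to rinse out stranded resin.
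5. Add 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol per tube and stir at room temperature for 18 hours. Hydrogen is released and HCN can form, so vent the tubes, work in a fume hood and collect the liquids as cyanide waste.
6. Wash out every trace of dust with methanol, since it would count toward the resin weight. Fmoc-protect, wash, dry and measure Fmoc release per gram, using unloaded resin as the blank.

The numbers will tell you whether the drying agents differ on your resin, without telling you why. If both loadings are poor, check dissolution, the resin and the reductant. If orthoformate gives enough loading and matches or beats the sieves, stay with it. If the sieves lead by clearly more than the disagreement between duplicates, make your probes with sieves.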